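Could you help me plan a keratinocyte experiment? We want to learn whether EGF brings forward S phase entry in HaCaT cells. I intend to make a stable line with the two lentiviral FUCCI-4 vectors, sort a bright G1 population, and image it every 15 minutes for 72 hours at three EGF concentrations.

Start by deleting H1-Maroon1, and only then package the vectors. The marker may slow growth in stable U2OS lines, and removing it is a cheap precaution for HaCaT. The remaining three reporters separate all four phases in U2OS and MCF7.

In those same two lines, the cells highest in both Cdt1 and SLBP show markers of quiescence or senescence, so sorting for brightness risks filling your wells with cells that are not cycling. Discard that population, and run your EGF series on cells showing moderate SLBP with little Cdt1 or Geminin.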